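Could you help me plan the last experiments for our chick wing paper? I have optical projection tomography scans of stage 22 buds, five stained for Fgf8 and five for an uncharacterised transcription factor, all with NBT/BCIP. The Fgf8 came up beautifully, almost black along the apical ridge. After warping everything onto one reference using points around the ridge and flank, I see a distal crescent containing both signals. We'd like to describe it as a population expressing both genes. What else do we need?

Crescents like this can arise when dark precipitate blocks the autofluorescence from which the scanner records anatomy. The ridge vanishes from the image used for alignment, and its signal gets mapped into the mesenchyme, on top of whatever is expressed there. You might predict that landmarks set under a missing ridge would throw Fgf8 outward and leave a gap, but it spreads inward, probably through both poor landmarks and limited resolution. Treat your crescent as probably artefactual, and test it this way.

1. Examine virtual sections of the unwarped scans. See whether Fgf8 extends below the ridge or your factor enters it.
2. Repeat Fgf8 with a peroxidase-linked antibody and fluorescent tyramide amplification. This is the most important change, because it keeps the ridge visible. Leave out glutaraldehyde to limit background.
3. Scan a staining series for your factor, and pick a development time that leaves no holes in the autofluorescence.
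4. Fix unstained stage 22 references in 4% paraformaldehyde with 0.2% glutaraldehyde for brighter anatomy.
5. Mark the ridge, the flank junction and proportional distances along the axes. Fit a thin-plate spline to the anatomy, check it against the reference, and pass the signal through the same warp.
6. Combine about four or more buds per gene, voxel by voxel. The median is conservative, whereas the mean shows fuller extent but favours dark buds. Neither cancels an error they all share.
7. Map mesenchymal Fgf10 against Fgf8. They occupy separate tissues, so a crescent about as deep as their overlap is unresolved.
8. Double label single embryos for Fgf8 and your factor, and section them.

Fluorescence should shrink the false overlap, although support for this is only qualitative, so run step 7 with both detection methods. Warping still won't reliably distinguish the ridge from the cells just beneath it. Your factor could truly occupy both layers, so rest the claim on step 8.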